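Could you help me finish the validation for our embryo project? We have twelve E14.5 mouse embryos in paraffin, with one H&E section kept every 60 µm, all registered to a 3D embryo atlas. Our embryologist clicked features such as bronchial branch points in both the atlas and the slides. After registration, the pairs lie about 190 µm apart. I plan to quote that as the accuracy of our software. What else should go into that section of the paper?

Every one of those distances contains the embryologist's error as well as the software's. Hers can be several times larger, so your 190 µm might mainly describe how hard it is to find a branch point. Clicking again cannot settle this, because she may pick the same wrong section each time. Give both her and the software an artificial embryo for which you know the answers.

Start by having her fix about 20 widely distributed 3D atlas landmarks. Cut the atlas digitally every 60 µm, at a tilt typical of your blocks, and drop incomplete end slices. Rotate and shift each slice at random, starting with limits of 2.5° and 10 pixels and tuning them to your slides. Add nonrigid warps taken from your real registrations, change the contrast, and keep all the transforms.

Run your pipeline exactly as before, letting it find the angle and planes itself. Ask her to mark the unregistered artificial series along with several real embryos. She must choose her own sections and see neither transforms nor results.

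Call the true slide-to-atlas mapping G and the fitted one T. For each atlas landmark a, let s be its true location on the nearest artificial section and h her click. Check that G carries s to within 30 µm of a, half your spacing. Her error is then |G(h) − a|, the software's is |T(s) − G(s)|, and the combined target registration error is |T(h) − a|. Work in 3D and multiply by voxel size.

Publish those three distributions next to each real embryo's distances, labelling the latter as combined error. If the real values resemble her error, you have probably reached the limit of her marking. If they are far higher, examine overlays for poor alignment or unclear anatomy. Don't subtract her error, as that gives a noisy difference between unlike conditions. Finally, say that the simulation flatters the software, since it offers identical anatomy, untorn tissue and deformations the program can represent.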